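When the condition under study weakens the signal that identifies a cell, the most affected cells drop out of the count.

Some blood analysers recognise neutrophils by an enzyme, myeloperoxidase. Isolating the cells makes them release it, so some stain faintly and are logged as monocytes. The neutrophil count falls although the cells are still in the tube.

Immunologists count specific T cells with receptor-binding probes called tetramers. In tumors, after vaccination against a self antigen, these can find fewer cells than a cytokine assay does, probably because impaired cells have too few or too weak receptors. In both cases, detection depends on the cell's condition.

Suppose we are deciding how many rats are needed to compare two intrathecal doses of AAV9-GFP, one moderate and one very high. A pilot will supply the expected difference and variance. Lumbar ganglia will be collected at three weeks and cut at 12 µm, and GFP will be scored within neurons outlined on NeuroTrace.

Here too, cells must display something to be counted.

| Part | Blood | Tumor | Ganglion |
|---|---|---|---|
| Identifier | Enzyme | Probe binding | NeuroTrace |
| Disturbance | Isolation | Impairment | Possibly overexpression |
| Missed cells | Enzyme-depleted | Weak binders | Possibly the brightest |

The high dose could lose more positives, shrinking the apparent difference and inflating the number of rats required. More replicates would not remove that bias.

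In mice, high-dose intrathecal AAV9-GFP leaves some intensely green neurons without NeuroTrace, and others are replaced by satellite cell nodules. In rats this is a suspicion for the pilot to test. After outlining blind, reveal GFP and add unoutlined cells with neuronal size, shape and a nucleus. Calculate 100 × (P + A)/(N + A), where N is outlined neurons, P their positives and A the added positives. Unlike misclassified neutrophils, destroyed neurons cannot be recovered by recounting, so also grade adjacent hematoxylin and eosin sections blind. Base group sizes on the amended percentages, describing them as percentages of survivors if lesions appear.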